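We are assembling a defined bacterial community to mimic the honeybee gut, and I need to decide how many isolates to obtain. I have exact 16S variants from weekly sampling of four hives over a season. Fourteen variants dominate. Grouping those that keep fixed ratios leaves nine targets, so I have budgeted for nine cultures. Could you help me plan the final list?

Recheck those nine first. Fixed ratios can join interdependent species, leaving your community a member short. Drifting ratios can split one organism's gene copies when its strains fluctuate, sending you after a nonexistent member.

Classify both sequences of every correlated pair, then BLAST them against whole genomes of their taxa and relatives. Plan one culture for tightly covarying variants found exactly at separate loci in one genome. Plan two when each matches a different taxon and the other's genomes poorly. Budget both ways for remaining close pairs, and sequence your isolates to confirm.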